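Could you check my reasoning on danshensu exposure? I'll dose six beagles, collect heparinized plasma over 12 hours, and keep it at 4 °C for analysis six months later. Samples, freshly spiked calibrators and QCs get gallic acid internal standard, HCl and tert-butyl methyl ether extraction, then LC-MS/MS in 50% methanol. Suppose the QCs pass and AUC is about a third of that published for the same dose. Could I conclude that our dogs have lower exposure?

The mass spectrometer measures intact danshensu remaining at analysis, so drug lost in the tube looks the same as drug that never circulated. Danshensu is a catechol, prone to oxidation at plasma pH, and its oxidation products and protein adducts fall outside the monitored transition. At 4 °C, plasma remains liquid, allowing oxidation, enzyme activity and possibly microbial growth for six months.

Losing two thirds over that period requires a half-life of only about 16 weeks, or roughly 0.6% loss per day. That is entirely plausible for an unprotected catechol, and the loss could be much greater. Freshly spiked QCs check extraction and measurement but never experience this storage, and gallic acid is added too late to correct for it. Dogs with normal exposure could therefore give exactly this result, including passing QCs and a normally shaped curve.

Lower exposure cannot be concluded, and storage degradation is the leading explanation. Plasma should be separated promptly and frozen at −80 °C, with acid or ascorbate stabilization evaluated, alongside low and high QCs spiked at collection and stored equally long. Samples already refrigerated for six months cannot be reliably corrected, so the comparison would require a fresh collection.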